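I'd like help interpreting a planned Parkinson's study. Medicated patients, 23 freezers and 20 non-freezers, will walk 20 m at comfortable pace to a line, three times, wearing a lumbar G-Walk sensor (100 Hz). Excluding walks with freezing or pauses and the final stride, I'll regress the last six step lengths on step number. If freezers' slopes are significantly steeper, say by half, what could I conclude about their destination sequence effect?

The scale of the signal comes first. At roughly 0.5 m per step and two steps per second, a 20 m walk takes about 40 steps, so the final six lie well clear of the initial acceleration. They cover about 3 m, with around 50 sensor samples per step. Illustrative slopes of −1.0 and −1.5 cm per step would give total shortening of 5 and 7.5 cm. A lumbar sensor estimates length indirectly, but a constant offset drops out of a slope, and a scaling error would have to differ between groups by about 50% to produce this result. That is unlikely with freezing, pauses and the final stride removed.

Self-selected speed deserves more attention, because everyone slows before a line and faster walkers have more speed to shed. If the slope scaled with speed, freezers would need to walk roughly 50% faster to mimic the effect, or about 22% faster if it scaled with speed squared. They are more likely to walk roughly 10–20% slower, with shorter steps, so ordinary braking would tend to flatten their slopes. Shorter steps can themselves aggravate parkinsonian decrement, but that would be a contributor to a real sequence effect. Including mid-walk speed or step length as a covariate would show how much they share.

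Excluding walks with freezing could also select unrepresentative trials. However, it probably removes the freezers' steepest decrements, making the comparison conservative.

The reasonable conclusion is that medicated freezers have a stronger destination sequence effect than non-freezers: their steps shorten about 50% more rapidly on approaching the line, even on walks without overt freezing. Speed differences are unlikely to explain this away. The result would be an association with freezer status, without establishing that the decrement causes freezing or is independent of overall disease severity.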